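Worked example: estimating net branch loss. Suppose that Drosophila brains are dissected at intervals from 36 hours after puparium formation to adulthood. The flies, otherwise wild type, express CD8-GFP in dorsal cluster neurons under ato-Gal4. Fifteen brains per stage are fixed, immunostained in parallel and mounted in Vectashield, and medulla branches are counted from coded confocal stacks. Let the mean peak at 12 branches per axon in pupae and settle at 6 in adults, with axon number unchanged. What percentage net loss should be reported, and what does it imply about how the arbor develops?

The calculation depends on a counted branch meaning the same thing at every stage, so the label deserves a look first. CD8-GFP sits in the membrane, and very strong expression of a membrane protein can disturb fine processes. To create this pattern, though, it would have to double the pupal branch number temporarily or destroy half the branches while sparing every axon. That is far beyond what one would expect from a routine, generally well-tolerated marker. A small shift in absolute counts would leave the developmental interpretation intact.

Branches might also seem to vanish if ato-Gal4 labelling weakened with age. However, the driver labels these neurons into adulthood, the reporter is fairly stable, and immunostaining amplifies its signal. Half the adult branches would have to fall below detection while their parent axons stayed countable, which is unlikely. Thin pupal processes are the easier ones to miss, and missing them would understate the loss. The unchanged axon number also argues against the disappearance of whole axons as the explanation.

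Report a 50% net loss of medulla branches per axon from the pupal peak to adulthood, calculated as (12 − 6)/12 × 100. The arbor develops by overproducing branches and then pruning or retracting the excess to reach its adult form. The word "net" matters because fixed samples show the balance of addition and removal, so more than six branches per axon may have formed and disappeared along the way.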